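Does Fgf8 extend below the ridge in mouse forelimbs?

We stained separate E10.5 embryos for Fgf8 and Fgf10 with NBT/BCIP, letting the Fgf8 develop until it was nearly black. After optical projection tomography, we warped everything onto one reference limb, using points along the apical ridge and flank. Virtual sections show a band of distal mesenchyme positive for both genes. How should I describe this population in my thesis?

Best answer: Describe that band as a probable mapping artefact. Heavy precipitate blocks the autofluorescence that shows where your ridge landmarks belong. You might expect this to push Fgf8 outward, leaving a gap, but the signal actually lands in the mesenchyme.

Repeat Fgf8 with a peroxidase-linked antibody and fluorescent tyramide, omitting glutaraldehyde to limit background. This can shrink the overlap, although the evidence is only qualitative. Even then, warping cannot reliably separate touching layers, so section a stained limb and see which tissue holds the signal before claiming coexpression.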